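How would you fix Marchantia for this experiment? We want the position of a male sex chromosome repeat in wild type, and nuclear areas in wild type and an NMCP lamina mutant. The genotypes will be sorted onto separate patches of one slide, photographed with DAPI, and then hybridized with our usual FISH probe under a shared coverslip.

Hybridization heat might distort fragile nuclei, but you photograph them beforehand, so your areas are safe. Probing two differently built, fixed samples also raises the prospect that one will hide its target. That can happen in this mutant: routine formaldehyde fixation can remove the repeat's signal, possibly by restricting access, so comparing the locus between genotypes calls for starting at 0.1%.

To mislead you, though, the missing signal would have to enter a measurement. Your positions come only from wild type, and the mutant supplies only DAPI outlines. Its patch may well stay blank without changing either answer. Use a conventional fixation for both, such as 1% formaldehyde for thirty minutes under vacuum, then photograph and hybridize as planned.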